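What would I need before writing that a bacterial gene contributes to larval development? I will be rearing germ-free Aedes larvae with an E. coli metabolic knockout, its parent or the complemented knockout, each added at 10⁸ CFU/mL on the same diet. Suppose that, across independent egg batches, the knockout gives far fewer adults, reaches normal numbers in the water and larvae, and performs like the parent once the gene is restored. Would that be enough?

Yes, it would. The result to distrust at that dose is a mutant that looks normal. E. coli strains lacking fatty acid degradation genes can pass for their parent there, yet yield fewer adults when started near 10³ CFU/mL.

In your scenario the defect is already visible, so there is no negative result to question. Normal counts argue against poor colonisation, and complementation ties the loss to the gene. A second dose is unnecessary for this claim. State your inoculum and diet, and write that the gene contributes to development.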